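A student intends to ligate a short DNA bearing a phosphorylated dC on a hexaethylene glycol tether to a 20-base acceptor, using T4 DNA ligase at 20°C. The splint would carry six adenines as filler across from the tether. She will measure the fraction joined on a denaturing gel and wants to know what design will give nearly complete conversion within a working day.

A product band arises in two stages: ligase adenylates the phosphate, then seals it to the acceptor. For sealing, the tether must carry dC across the splint's unpaired stretch.

Suppose that those n bases stay stacked. They cover m = n + 1 helical steps, and combining the rise with the sideways chord gives their span in ångströms:

d = √[(3.3m)² + (20 sin(17.3° × m))²]

Two bases span about 19 Å, within the tether's reach, whereas six span about 29 Å. Stacking is the assumed step, but it likely explains why six adenines yield roughly 10 to 40 times less than six thymidines, which could loop out. Her filler would leave very little product.

Next, the adenylated strand must finish reacting. The usual 1 mM ATP leaves this intermediate behind, so ATP should be 33 µM or less.

She should order two unpaired thymidines and combine 3.3 µM substrate, 1.25 equivalents each of splint and acceptor, and 4 µM ligase. With a mismatched splint running as a control, she should incubate for six hours and expect about 90% conversion.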